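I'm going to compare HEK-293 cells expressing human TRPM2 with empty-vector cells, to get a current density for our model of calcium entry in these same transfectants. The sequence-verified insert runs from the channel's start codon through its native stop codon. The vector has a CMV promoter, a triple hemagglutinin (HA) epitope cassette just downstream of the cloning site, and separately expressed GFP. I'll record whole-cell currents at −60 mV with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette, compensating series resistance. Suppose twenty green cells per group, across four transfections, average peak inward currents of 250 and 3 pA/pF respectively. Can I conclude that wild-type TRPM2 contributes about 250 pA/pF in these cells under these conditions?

The first thing to settle is whether the expressed channel is really wild type. A triple HA tag could matter on TRPM2, whose C-terminal domain takes part in gating by ADP-ribose. However, your verified insert includes the native stop codon, and the cassette lies downstream, so it sits in the untranslated part of the message. Occasional readthrough would tag too few subunits to matter. GFP is expressed separately, so it adds nothing to the channel either.

The CMV promoter will give a density unrelated to that of native tissue, but your model concerns these same transfectants, so that is the expression level you want. Choosing green cells likewise means that the average describes the green population.

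Your pipette solution could do more than activate the introduced channel. Calcium at 1 µM can open endogenous conductances, and ADP-ribose can break down to AMP, which may affect gating. But the empty-vector cells share the solution, GFP and transfection procedure, and their leak and endogenous currents together would be only 3 pA/pF, about 1% of your signal. Calcium entering through TRPM2 could recruit some extra current, although that small background with calcium already raised argues against a large calcium-activated conductance. Any feedback on TRPM2 itself is part of its response under the conditions you specify.

The size of the current raises the question of voltage control. A 15 pF cell would pass about 3.75 nA. With, for example, 4 MΩ of series resistance compensated by 80%, the error would be 3 mV. Because TRPM2 has a nearly linear current-voltage relation reversing near zero, that is about 5%, well within what "about 250" implies. Twenty cells per group across four transfections also keeps the mean from resting on one unusual preparation.

Subtracting the control leaves 247 pA/pF. This is total cation current, of which calcium carries a fraction, and your proposed conclusion claims no more than that. So yes, with those results you can conclude that wild-type TRPM2 contributes about 250 pA/pF of peak inward current at −60 mV in these cells under these conditions. Go ahead with the recordings as planned.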